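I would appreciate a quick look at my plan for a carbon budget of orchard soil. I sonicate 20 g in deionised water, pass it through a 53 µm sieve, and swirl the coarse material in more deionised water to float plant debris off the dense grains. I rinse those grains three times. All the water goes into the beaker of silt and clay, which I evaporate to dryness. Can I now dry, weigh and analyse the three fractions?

Yes, go ahead as planned. Rinsing causes trouble when a heavy fraction has soaked in sodium iodide or polytungstate, because the sodium-loaded soil releases organic matter into washings that are then thrown away. Your separation uses only water, and you keep all of it, so there is no added sodium and no discarded carbon. Anything rinsed off the grains is counted with the fines. Dry, weigh and grind each fraction, multiply its carbon concentration by its mass, and divide by the starting dry soil mass. Check the sum against bulk carbon as usual.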